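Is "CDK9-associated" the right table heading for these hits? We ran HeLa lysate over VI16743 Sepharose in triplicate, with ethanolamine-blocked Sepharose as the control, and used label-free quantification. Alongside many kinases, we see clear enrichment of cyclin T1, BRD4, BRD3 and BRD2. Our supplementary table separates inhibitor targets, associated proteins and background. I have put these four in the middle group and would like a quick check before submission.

Proteins reach these beads by binding the ligand, riding on something that does, or sticking to the matrix. Your blocked Sepharose accounts for the third route, and cyclin T1 plausibly takes the second. The BET proteins may well take the first, because kinase inhibitors can fit bromodomain pockets even when they lack an obvious acetyl-lysine mimic.

VI16743 is one of several structurally different kinase ligands that enrich BRD2, BRD3 and BRD4 together. It would capture CDK9 in any case, and BRD2 and BRD3 do not have the C-terminal motif that links BRD4 to CDK9-cyclin T. Your heading could therefore hide three targets.

Move them to "putative direct binders, probably through their bromodomains; indirect capture not excluded." Keep the qualifier, since the evidence for VI16743 is only enrichment.

To check, run one dose series with a BET inhibitor such as JQ1 and another with a selective CDK9 inhibitor. Displacement by JQ1, plus retention as CDK9 leaves, supports direct binding. Following CDK9's curve in the second series supports your original heading. Free VI16743 would displace them either way.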